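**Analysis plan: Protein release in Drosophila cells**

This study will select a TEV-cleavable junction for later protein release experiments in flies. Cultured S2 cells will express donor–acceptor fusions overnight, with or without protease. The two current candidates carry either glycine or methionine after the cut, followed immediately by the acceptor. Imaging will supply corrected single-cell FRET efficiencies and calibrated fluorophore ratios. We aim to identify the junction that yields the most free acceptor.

We will estimate the uncut fraction as FRET efficiency with protease divided by efficiency without it, across several doses. Overnight completion will not be assumed, because an adjoining folded domain can leave most sites intact, and methionine may then suppress nearly all cutting despite its acceptance in vitro.

If substantial FRET remains, we will build a glycine junction followed by a charged spacer of roughly ten residues. Selection at a shared subsaturating dose will favor uniformly low FRET and a donor-to-acceptor ratio near one. These expectations derive from mammalian cells and require confirmation in S2 cells.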